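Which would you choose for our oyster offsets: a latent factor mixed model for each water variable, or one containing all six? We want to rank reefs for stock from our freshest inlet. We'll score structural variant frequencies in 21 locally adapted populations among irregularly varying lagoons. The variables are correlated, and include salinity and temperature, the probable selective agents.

You have several measurements telling partly the same story, and few cases with which to distinguish them. A simultaneous regression then yields erratic coefficients, and any distance weighted by them inherits the errors.

For your oysters, salinity's effect could be scattered unpredictably over the other five variables, probably making some suitable reefs look badly matched. I can only suspect this for structural variants, as the evidence comes from simulated SNPs.

I'd fit each variable separately, because counting an effect twice can be less harmful than dividing it badly. Standardize first, then place the six coefficient vectors side by side as B. The geometric offset is dᵀBᵀBd/L, for L variants and scaled inlet-to-reef differences d. See whether the order survives removing each population, flag conflicts with plain environmental distance, and shortlist reefs with consistently small stacked offsets.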